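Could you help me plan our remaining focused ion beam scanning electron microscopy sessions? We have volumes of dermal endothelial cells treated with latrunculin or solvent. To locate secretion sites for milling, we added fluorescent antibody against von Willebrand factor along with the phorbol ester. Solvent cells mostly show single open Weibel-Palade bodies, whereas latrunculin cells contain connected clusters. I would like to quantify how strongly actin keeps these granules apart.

Your locating antibody was on the cells while they were secreting. It traps cargo, and that can combine with actin disruption to produce clusters that neither would produce alone. Your solvent cells therefore offer no reassurance, and better resolution cannot separate the causes. Nor is longer opening a sufficient explanation, since actin-disrupted granules can stay open for minutes without joining.

1. Prepare latrunculin and solvent dishes in parallel, each with and without antibody during stimulation.
2. Fix them, then label external von Willebrand factor without permeabilisation. Use this label to choose milling sites identically in all groups.
3. In each volume, calculate the share of fused granules clearly contacting another. Contact alone does not prove fusion.
4. Take latrunculin minus solvent in the antibody-free dishes as your answer. Subtract it from the corresponding difference with antibody to measure the interaction.

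If the excess disappears without antibody, report a consequence of obstructed release. The likely link is stalled clathrin-mediated retrieval, although leftover fusion machinery has not been demonstrated directly. If the excess remains, latrunculin may itself impair release or retrieval.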